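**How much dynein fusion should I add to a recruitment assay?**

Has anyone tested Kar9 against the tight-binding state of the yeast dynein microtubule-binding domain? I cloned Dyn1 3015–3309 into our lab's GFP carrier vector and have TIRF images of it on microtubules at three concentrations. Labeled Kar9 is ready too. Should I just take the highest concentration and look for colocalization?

**Best answer:** Swap your insert first. Use only Dyn1 3097–3220, attached without linkers to the helices of seryl-tRNA synthetase (SRS), with 23 SRS residues going out and 29 coming back.

The catch with 3015–3309 is that its stalk behaves as the weak 89:82 register, even though it sometimes gets labeled 85:82. Adding more puts more on the microtubule, but leaves it in a conformation that may recruit your partner poorly. The true 85:82 fusion is four residues shorter, 3019–3309. You can use that if you need the stalk, but full strong binding requires a K3077C/A3250C disulfide, so leave DTT and other reductants out of your imaging buffer.

Before adding Kar9, fit fraction bound = Bmax × T/(Kd + T), where T is polymerized tubulin in excess. Look for roughly 1 µM with the graft. Run your old protein alongside, since its approximately ninefold weaker affinity is only a rough guide.

Then check whether Kar9 decorates microtubules alone. Keep its concentration fixed, titrate the fusion, and graph Kar9 intensity against bound GFP. A kinesin–SRS control will reveal any sticking to the scaffold.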